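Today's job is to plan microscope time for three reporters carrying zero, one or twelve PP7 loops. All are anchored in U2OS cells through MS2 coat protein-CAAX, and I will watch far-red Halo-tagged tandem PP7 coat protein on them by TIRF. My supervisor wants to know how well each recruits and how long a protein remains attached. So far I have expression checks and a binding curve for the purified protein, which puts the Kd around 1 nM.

Book two acquisitions, one for recruitment and a much faster one for dwell. I expect a loop to host a succession of visitors lasting a few seconds each, whatever the binding curve suggests. A leisurely time-lapse would overlook most of them.

For recruitment, I will label with 100 nM ligand and expose protein for 500 ms and RNA for 300 ms, every 2 s for 5 min. One colocalisation of at least 8 s makes an RNA positive. Using cells with more than 15 RNAs, I expect almost none of the loopless reporters to qualify, about half with one loop, and nearly all with twelve.

For dwell, only the one-loop reporter will do, because overlapping visits make twelve loops look permanently occupied. I will use 1 nM ligand and 100 ms exposures about every 0.3 s, barely bridge gaps, and fit on-times allowing for detection limits and truncation. The 8 s rule would discard roughly nine visits in ten here.

The seconds-long estimate rests on one construct, so I need a pilot. I will call losses dissociation if the RNA remains, higher power leaves dwell similar, and a weaker loop shortens it.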